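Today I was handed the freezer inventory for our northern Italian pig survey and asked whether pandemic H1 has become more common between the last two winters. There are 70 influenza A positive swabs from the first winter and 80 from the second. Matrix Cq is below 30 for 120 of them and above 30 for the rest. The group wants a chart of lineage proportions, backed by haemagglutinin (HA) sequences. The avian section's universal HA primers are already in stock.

Ordinarily I would sequence the universal amplicon and count lineages among the successes. But avian-validated primers can miss most European swine swabs, even at low Cq. If the losses differ by lineage, my chart would reflect primer preference as much as viral frequency. Another broadly degenerate pair would carry the same risk.

What I need most is a well-fitting pair for each lineage. I will align recent regional sequences separately for pandemic H1, avian-like H1, human-like H1 and H3. Each pair should bracket the cleavage site, giving about 180–230 bases, with little degeneracy and closely matched 3′ ends. Where the fit is poor, I will shift the primer.

All the pairs go into a single one-step RT-PCR, each primer at 0.2 µM. Subject to our enzyme's requirements, I will use 48°C for 30 minutes, 94°C for 2 minutes, then 45 cycles of 94°C for 30 seconds, 55°C for 30 seconds and 68°C for 40 seconds, and finally 68°C for 2 minutes. I will sequence gel-purified bands and assign them against references, claiming only broad lineages from such short reads.

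For planning, 90% of the 120 stronger swabs plus a sixth of the 30 weaker ones makes roughly 113 sequences. Those rates rest on little evidence, and the mismatch explanation is unproven, so I will pilot all four lineages and recalculate. A strong swab that gives another segment but no HA will send me back to the alignments.

Had they wanted only labels, I would have begun with lineage-specific multiplex RT-qPCR. I will still use it for weak swabs, suspected mixtures and a subset to check agreement. Any strong samples it misses need sequencing so that we can update it.

Only then will I compare the winters, showing the untyped fraction beside each.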